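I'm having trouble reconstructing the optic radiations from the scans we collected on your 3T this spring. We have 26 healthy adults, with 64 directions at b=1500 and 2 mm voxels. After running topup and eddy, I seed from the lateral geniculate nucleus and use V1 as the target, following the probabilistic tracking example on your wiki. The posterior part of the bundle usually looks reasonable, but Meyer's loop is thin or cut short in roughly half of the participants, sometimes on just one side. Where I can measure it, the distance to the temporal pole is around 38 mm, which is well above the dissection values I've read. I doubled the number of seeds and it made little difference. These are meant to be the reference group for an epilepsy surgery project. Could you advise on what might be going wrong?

Most likely the tracking is losing the loop's sharp turn, where it crosses other temporal fibers. Dissection puts the tip about 27 mm from the pole, so 38 mm suggests underestimation, although that is common with tractography. Your data should be adequate, and extra seeds won't fix a systematic bias.

I'd check these in order:

1. The model or curvature limit may be too restrictive. Use CSD with iFOD2 in MRtrix, starting with 0.5 to 1 mm steps, a 45 to 60 degree angle and a cutoff of 0.05 to 0.1. In FSL, model crossing fibers, drop any FA threshold and try lowering the curvature threshold from 0.2 to 0.1, which allows sharper turns.
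2. The seed may miss part of the nucleus, which could explain the one-sided failures. Check it in each person's diffusion space, using FreeSurfer's thalamic segmentation as a guide, and dilate it by one voxel.
3. Masks may be clipping the loop. Keep exclusions clear of the white matter around the temporal horn, and make sure V1 includes the lower calcarine bank, where these fibers end.
4. Thresholding may erase it, because the loop carries few streamlines. Track it separately with a waypoint in the temporal stem, and threshold it on its own.

To tell these apart, take three poor hemispheres and view the unthresholded output without targets or exclusions. If the loop appears, blame the masks or threshold. If not, check the seed, then change the tracking. Also look for residual temporal distortion against the T1. Looser settings admit neighboring bundles, so reject streamlines that continue to the frontal lobe or temporal pole.

If it remains short, try TractSeg or FSL's XTRACT as an independent comparison. Aim for a group mean near 25 to 32 mm without tuning individuals, since real asymmetry occurs. Use the same pipeline and measurement for the patients, and don't treat these distances as safe resection margins, because underestimating the loop overstates the room available.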